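Why should the same freezing test rank wheat varieties better in February than in December? Fluorescence from thawed leaves predicts winter survival more reliably once plants have endured weeks of frost, possibly because their photosynthetic membranes need that experience.

A cancer line shows a similar dependence. After several days in low serum it forms hardly any colonies, even in agar containing full serum. The cause is unknown, but in both cases, earlier conditions reach into a standardised assay.

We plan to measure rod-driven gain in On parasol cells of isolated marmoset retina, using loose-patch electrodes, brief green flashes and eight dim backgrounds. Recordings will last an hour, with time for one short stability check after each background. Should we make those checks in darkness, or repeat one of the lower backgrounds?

Every check follows a different exposure, so we need a condition that is insensitive to its past. The backgrounds are our frost or low serum. In macaque cells, dark gain is nonlinear, slightly submaximal and apparently raised by earlier light, even with negligible bleaching. Suspect the same in marmoset, where it could disguise decline or disqualify stable cells. Prefer the repeated background, and validate it.

1. Finish dark measurements before showing any background.
2. Try a reference near 0.05 isomerizations per rod per second, confirming that weak responses are linear and repeatable.
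3. Return to it with fixed flashes after each test level.
4. Before trusting later dark blocks, compare exposed tissue with tissue left dark for the same time.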